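When testing whether spontaneous firing depends on Ih, it is natural to bath-apply ZD7288 for 10–20 minutes and treat the current as blocked. In the superficial dorsal horn of 500 µm adult mouse spinal slices at 22 °C, perfused at 5 mL/min, block develops far more slowly. Near-complete block with 10 µM ZD7288 can take well over an hour. Block by 10 µM riluzole is both slow and incomplete, with about a fifth of the persistent sodium current remaining even after an hour. A neuron that keeps firing during partial block has not been shown to be independent of the current.

The reason for the delay isn't established. Slow penetration through the tissue is one possibility, although ZD7288 may instead be slow to reach its site inside the cell. Don't assume that thinner slices, warmer baths or surface cells make a short exposure sufficient, or that the timing carries over to other tissues or concentrations. The delay does not apply to every drug, and 30 minutes works for 0.5 µM tetrodotoxin and for synaptic blockers in the same slices.

A 90-minute exposure works in this preparation. First apply synaptic blockers, such as 5 µM NBQX and 20 µM picrotoxin, for 30 minutes, and take the control firing rate from the last five. These blockers alone inhibit most irregularly firing neurons and spare most regular ones. Keep them present, add 10 µM ZD7288 for 90 minutes, and measure firing in the last five. Count a unit as inhibited when its rate falls to 20% of control or less. Expect this in about three quarters of the neurons that resist synaptic blockade.

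Silencing supports dependence on Ih without proving it, since rundown or off-target action could contribute over so long an exposure. Run equally long vehicle recordings to control for rundown. Apply the inhibition criterion only to spontaneous activity, because ZD7288 can increase evoked firing, including responses to current pulses in slices and to dorsal root stimulation in neonatal whole cords.

To set the exposure for your own conditions, voltage-clamp a few neurons at your usual depth, temperature and flow, some in ZD7288 and some in vehicle. Every five minutes, apply 1.5-second steps to −132 mV from a holding potential of −62 mV and measure Ih as steady-state minus instantaneous current. Choose a time when block is nearly complete and the current in vehicle is still stable.

Before calling a neuron resistant to ZD7288, wait until Ih itself is blocked, and in slices like these, plan on 90 minutes.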